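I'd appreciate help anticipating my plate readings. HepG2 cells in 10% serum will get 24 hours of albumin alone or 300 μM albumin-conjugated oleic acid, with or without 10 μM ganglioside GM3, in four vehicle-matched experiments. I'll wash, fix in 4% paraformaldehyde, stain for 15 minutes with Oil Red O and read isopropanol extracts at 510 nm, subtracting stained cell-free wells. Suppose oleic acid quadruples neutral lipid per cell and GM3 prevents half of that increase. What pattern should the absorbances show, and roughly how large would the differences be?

Extracted Oil Red O reports neutral lipid per well, so it follows lipid per cell provided that cell numbers stay similar. Toxicity could upset that, but GM3 would have to remove nearly 40% of the loaded cells to mimic your proposed effect. HepG2 cells generally tolerate 300 μM albumin-bound oleate well for 24 hours, and 10 μM GM3 in serum is a modest dose, so losses on that scale are unlikely.

Background staining is the other consideration. Your cell-free wells correct for dye on the plastic, although not for dye held nonspecifically by cells. That remainder should be similar across treatments, so it would compress the fold changes while preserving their order and the fraction of the increase prevented. If it made up a quarter of the control signal, for example, a fourfold rise would read as about 3.3-fold.

Expect blank-corrected readings, relative to albumin alone, of about 1 for the control, 1 for GM3 alone (assuming no effect on basal lipid), up to 4 for oleate and up to 2.5 for oleate plus GM3. Absolute values depend on well size and extraction volume, but a control of 0.10 would imply roughly 0.10, 0.10, 0.40 and 0.25. GM3 should therefore lower the oleate reading by roughly 35 to 40%, placing it halfway between the control and oleate alone.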